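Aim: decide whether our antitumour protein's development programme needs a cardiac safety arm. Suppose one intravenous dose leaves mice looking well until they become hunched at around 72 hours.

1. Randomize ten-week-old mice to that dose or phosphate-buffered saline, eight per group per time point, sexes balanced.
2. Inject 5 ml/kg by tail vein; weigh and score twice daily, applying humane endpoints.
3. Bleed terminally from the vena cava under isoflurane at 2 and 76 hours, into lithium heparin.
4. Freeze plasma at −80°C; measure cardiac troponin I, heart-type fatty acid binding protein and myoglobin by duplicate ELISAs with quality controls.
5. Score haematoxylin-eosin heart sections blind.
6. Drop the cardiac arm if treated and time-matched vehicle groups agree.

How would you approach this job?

Because agreement between groups would end the cardiac work, the question is what injury could pass through this design unseen. Sample volume seems adequate. A terminal bleed gives roughly 250 to 400 µL of plasma, enough for six wells with modest dilution. The injection, roughly 125 µL against nearly 2 mL of blood, should not strain the heart. Handling and anaesthesia can raise myoglobin, but matched vehicle groups and the cardiac specificity of troponin I cover that.

The sampling gap is harder to dismiss. In mice, myoglobin and fatty acid binding protein clear with half-lives of roughly tens of minutes, and troponin can return to baseline within a day or two of a brief injury, though results differ between labs and some find it still clearly raised 48 hours after a dose. Your bleeds are 74 hours apart. A protein that must reach the muscle and kill cells may have released nothing by 2 hours, while a burst at 12 hours could be gone by 76. Even with a generous six-hour half-life, that burst would have fallen over a thousandfold. Hunching at 72 hours does not date the damage, since visible illness can lag well behind it.

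Histology partly protects you, because substantial necrosis should still be visible at 76 hours. However, a few sections can miss scattered cell death. Neither sections nor leakage markers reliably reveal arrhythmia or weak contraction, either of which could leave a mouse hunched.

I would run the study with two changes. First, add treated and vehicle groups at about 8, 24 and 48 hours, collecting plasma and hearts as planned. Second, record an electrocardiogram and brief echocardiogram under the isoflurane before each bleed, and drop the cardiac arm only if these also agree. I cannot tell whether your protein harms the heart, but I am fairly confident that the present schedule risks false reassurance.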